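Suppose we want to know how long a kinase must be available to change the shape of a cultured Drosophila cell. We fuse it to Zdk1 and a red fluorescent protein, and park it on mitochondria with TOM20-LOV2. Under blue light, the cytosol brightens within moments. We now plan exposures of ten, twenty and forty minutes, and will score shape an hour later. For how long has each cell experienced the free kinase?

You cannot tell from the lamp. Darkness resets LOV2 in tens of seconds, but the kinase must still move to an anchor it can reach. This plain anchor tends to aggregate, so your ten-minute dose might continue long after you think it ended.

So follow the cargo, cell by cell, at each exposure. Correct the cytosolic signal for bleaching, then divide its drop in darkness by its rise in light. One means complete recovery, and zero means none. Check by eye that the mitochondria have filled again.

If everything returns, carry on. It might, because the warning comes from GEF-H1 in one human cell line, and a fly kinase could differ. If it does not, separate TOM20 from LOV2 with moxBFP between two coiled-coil linkers, and save that tag's image for last, since taking it activates LOV2.

Now, here is what people forget. Even that better anchor may fail in about half the cells after long illumination. Record at least double, score shape only where the dose really ended, and say how many cells you left out.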